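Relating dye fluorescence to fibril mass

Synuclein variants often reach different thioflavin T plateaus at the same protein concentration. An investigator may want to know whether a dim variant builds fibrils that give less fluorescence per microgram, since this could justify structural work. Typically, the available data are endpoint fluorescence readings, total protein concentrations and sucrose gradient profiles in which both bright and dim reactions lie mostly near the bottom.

The comparison depends chiefly on the fibril mass used as its denominator. Dense oligomers can accompany fibrils into 50% sucrose, so using that layer's mass can make ordinary fibrils seem unusually dim. Micrographs cannot supply the missing mass ratio.

Obtain the denominator by centrifuging resuspended, unsonicated reaction at 100,000g for 30 minutes in its own buffer, with no sucrose. The dense oligomers stay in the supernatant. Subtract the supernatant concentration from the total to obtain fibril concentration. Subtract the supernatant's fluorescence from that of the whole reaction, under matched assay conditions, and divide by this concentration.

Next, identify the soluble protein by promptly sedimenting it through a 10–50% sucrose step gradient for 4 hours at 113,000g. Protein in the zone marked by a fresh monomer standard counts as monomer, and all deeper protein counts as oligomer.

Dense oligomers of this kind are known chiefly from a single γ-synuclein variant, and no standard correction applies. For each protein, verify that the first spin clears preformed fibrils, and use microscopy to confirm a fibrillar pellet and a fibril-free supernatant.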